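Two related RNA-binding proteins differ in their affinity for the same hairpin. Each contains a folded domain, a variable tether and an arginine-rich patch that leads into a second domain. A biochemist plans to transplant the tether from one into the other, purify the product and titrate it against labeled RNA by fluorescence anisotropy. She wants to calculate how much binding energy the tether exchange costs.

The titrations give ΔΔG = RT ln(Kd of chimera / Kd of recipient), which includes every difference between the two molecules.

Let the donor's patch contain d residues and the recipient's r. Align them without gaps, working backward from the second domain. A cut at the start of the recipient's patch then falls r residues from the end of the donor's. Whenever d exceeds r, the first d − r donor patch residues travel with the tether. The measured energy therefore combines the tether change, a longer patch and any interaction between them. Replicate titrations cannot separate these.

To remove the unwanted terms, the number imported must be zero. Mark each complete patch and align both ends, gapping the shorter internally. Copy the donor from just after the first domain's last structurally equivalent residue to just before its patch. Continue with the recipient's entire patch, accept the new length, and verify both junctions.

This counting does not predict the energetic effect, and experimental support comes from only one transcription factor pair. Titrate versions with and without any doubtful residue, crediting the tether only with their common shift.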